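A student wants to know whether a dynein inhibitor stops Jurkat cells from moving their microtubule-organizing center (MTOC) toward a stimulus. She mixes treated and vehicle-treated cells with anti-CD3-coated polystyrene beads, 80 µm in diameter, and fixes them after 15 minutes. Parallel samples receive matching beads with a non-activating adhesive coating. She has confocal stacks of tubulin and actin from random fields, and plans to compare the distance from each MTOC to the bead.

**Question 1. When can a short MTOC-to-bead distance be misleading, and is this such a case?**

It can mislead when the bead is inside the cell. Jurkat cells can efficiently engulf anti-CD3 beads of about 4.5 µm, which may then lie beside the MTOC without any surface synapse. That is a reason to stimulate them on flat glass. Her beads, however, are 80 µm across, and a cell of 10–12 µm cannot enclose one. Every contact is external, so her planned measurement is appropriate.

**Question 2. How should she score the stacks?**

She should code the files to hide the treatment, then take every cell touching a single bead, aiming for at least 70 per condition. In each cell, she locates the MTOC where the microtubules converge and measures its distance to the bead surface in three dimensions. This equals the distance to the bead's center minus its radius.

She sets a cutoff from the distribution on non-activating beads, which shows how close the MTOC comes by chance. A cell counts as polarized if its MTOC falls within that cutoff and is centered over the contact. Because spreading shortens distances, she also divides each distance by the cell's thickness, measured perpendicular to the bead. Finally, she compares inhibitor with vehicle across independent experiments.

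**Question 3. What could she conclude if the inhibitor increased both the raw and the normalized distances?**

Provided the vehicle-treated cells polarized above background and the treated cells remained healthy, she could conclude that the compound impairs MTOC movement toward the stimulatory contact. A difference in bead engulfment could not explain the result, since neither group can internalize these beads. She needs no uptake stain or replacement assay to support that reading.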